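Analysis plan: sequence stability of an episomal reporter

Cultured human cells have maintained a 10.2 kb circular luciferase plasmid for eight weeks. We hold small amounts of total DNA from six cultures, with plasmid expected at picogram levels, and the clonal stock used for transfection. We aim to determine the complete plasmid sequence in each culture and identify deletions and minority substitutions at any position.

Amplification will use two non-overlapping, inward-facing primers in unique sequence, with 5′ ends 130 bp apart. With PrimeSTAR GXL, the short amplicon does not overwhelm the reaction. We also expect a 10.33 kb product containing an internal copy of each primer site. Back-to-back outward primers amplify slightly better but overwrite about 50 bases, so they will serve only as a control.

Each 10 µL reaction will contain GXL buffer, 0.25 U enzyme, 200 µM dNTPs, 0.25 µM each primer and 2 ng DNA. After 30 seconds at 98°C, we will run 30 cycles of 98°C for 10 seconds, 60°C for 15 seconds and 68°C for 2 minutes. Weak yields will prompt template titration and longer extension.

We will purify the long band from 0.7% agarose, sequence it, assemble de novo, trim terminal primers and merge the duplicated ends. Primer sites will be called only from reads extending past that primer's 5′ end. Variant recovery there rests on geometry alone, and mixed calls will be checked with a separate flanking amplicon.

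After remapping, we will inspect abrupt depth changes outside the overlap for deletions. The clonal stock will set the minority threshold, provisionally 0.5% using bases above Q30.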